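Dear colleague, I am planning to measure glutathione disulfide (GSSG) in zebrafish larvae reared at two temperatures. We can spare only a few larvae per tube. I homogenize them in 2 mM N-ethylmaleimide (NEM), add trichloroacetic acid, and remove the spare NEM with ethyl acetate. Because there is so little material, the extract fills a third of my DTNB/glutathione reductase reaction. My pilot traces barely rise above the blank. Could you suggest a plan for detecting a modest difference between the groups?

Change the solvent before you collect more larvae. At that extract fraction, ethyl acetate can take away most of the reductase rate, probably by dissolving in the aqueous layer. Dichloromethane would still cost about half. Matched standards correct the bias, but they cannot lift a faint trace above the blank.

Use 1-octanol, which is almost insoluble in water and should leave about 95% of the rate. Shake 150 µL of acid supernatant with 750 µL for two minutes, spin for 30 seconds at 10,000 × g, and remove the upper layer. Three such rounds clear about 99% of the NEM, with no drying needed.

Neutralize with 350 µL of 0.2 M phosphate, pH 7.4, plus 5 µL of 2 M Tris base, and confirm the pH. Assay both groups at the same temperature against standards given the same treatment. Aim for your lowest standard to run at least three times as fast as the blank.

This approach comes from human blood work, so first test replicate precision and GSSG spike recovery in larval homogenate.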